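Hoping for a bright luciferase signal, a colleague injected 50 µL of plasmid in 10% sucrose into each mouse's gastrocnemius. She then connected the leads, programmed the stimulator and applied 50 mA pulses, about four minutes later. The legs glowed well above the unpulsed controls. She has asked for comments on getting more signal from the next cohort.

Pulse the moment the injection ends, with the leads connected and the stimulator already armed for about twice the baseline voltage. Sucrose boosts the field at fixed current only while conductance stays low, and by four minutes little or none of that benefit is likely to remain. Even a minute's hesitation can roughly halve expression. Beating the controls does not rule this out, because late pulses still help. The exact timing is not well established across setups, so confirm that I/V during the pulse falls below the uninjected value.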